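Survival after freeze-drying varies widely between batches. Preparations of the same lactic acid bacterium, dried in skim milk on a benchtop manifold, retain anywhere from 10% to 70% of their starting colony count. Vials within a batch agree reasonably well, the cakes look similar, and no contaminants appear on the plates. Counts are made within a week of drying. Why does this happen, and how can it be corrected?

The likeliest cause is the state of the cells at harvest. Agreement between vials points to something shared by each batch, and I would check these in order.

1. Growth phase and acid exposure strongly affect drying tolerance. Standardise the inoculum, harvest about two hours into stationary phase and record the final pH.
2. Freezing and handling may vary. Resuspend at a fixed density in 10% skim milk, keep the holding time constant, freeze 0.5 ml portions at −80 °C for at least two hours and attach them before any thawing occurs.
3. Residual moisture can differ between identical-looking cakes. Keep the load and drying time constant, aiming for about 0.1 mbar or lower for 24 hours.
4. Even a week's storage can cost viability. Seal under vacuum, refrigerate and count on a fixed day, rehydrating in the same medium at room temperature for 15 minutes.

To separate culture from process, dry three independent cultures together, keeping frozen vials of each for a second run. Count before freezing, after thawing and immediately after drying. Differences between cultures implicate growth, while differences between runs implicate the dryer. Check chain length too, since chain breakage distorts colony counts.

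If survival still varies, add 5 to 10% trehalose or sucrose to the milk, which usually makes the process more forgiving.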